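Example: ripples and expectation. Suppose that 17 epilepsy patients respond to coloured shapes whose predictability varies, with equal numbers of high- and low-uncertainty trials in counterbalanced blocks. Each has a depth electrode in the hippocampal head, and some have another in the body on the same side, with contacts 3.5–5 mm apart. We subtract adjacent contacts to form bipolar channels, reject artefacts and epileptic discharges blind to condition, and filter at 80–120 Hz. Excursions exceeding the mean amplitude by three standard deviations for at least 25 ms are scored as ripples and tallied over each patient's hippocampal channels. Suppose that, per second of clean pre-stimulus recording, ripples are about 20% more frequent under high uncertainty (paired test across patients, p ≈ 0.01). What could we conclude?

The obvious reading is that hippocampal ripples become more frequent when the upcoming shape is harder to predict.

The tally does deserve a thought. Neighbouring bipolar channels can share a contact and register the same ripple, and patients with two electrodes contribute more channels, so the totals are not counts of distinct events. To explain the result, however, duplication would have to be substantially greater under high uncertainty. Each patient has the same contacts in both conditions, and a fixed duplication factor cancels from the percentage change. Nor does it inflate the sample size, because the test uses 17 patients as its units. Expressing counts per clean second allows for unequal data loss, while blind rejection and counterbalancing guard against selective cleaning and drift over the session.

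The straightforward reading therefore holds. In these patients, detected pre-stimulus hippocampal ripples are about a fifth more frequent under high uncertainty, consistent with a role in preparing for unpredictable input.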